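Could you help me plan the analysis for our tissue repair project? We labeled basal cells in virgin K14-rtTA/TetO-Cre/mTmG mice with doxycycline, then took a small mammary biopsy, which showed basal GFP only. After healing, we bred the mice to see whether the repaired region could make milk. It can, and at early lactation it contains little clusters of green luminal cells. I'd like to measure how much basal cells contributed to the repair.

Breeding the mice introduced another source of GFP. This driver can fire in luminal cells during pregnancy without doxycycline, however clean the biopsy was. Call the clusters probable leak for now.

First, repeat the surgery and breeding in never-induced mice carrying all the transgenes, and harvest at the same parity and lactation day. This matters most, because the leak is only qualitatively described and you need your colony's rate.

Next, measure clone number per amount of epithelium, clone size and labeled luminal fraction in equivalent healed regions. Subtract the never-induced mean from the induced mean, with animals as replicates. Without an excess, the clusters give no evidence of basal contribution. Check for adjacent green basal cells as well, since their absence favors a luminal source.

Damage can provoke real conversion, but an excess could also come from rare luminal cells labeled at induction. Confirm it by labeling almost all luminal cells before surgery and looking for dilution, separately in ducts and alveoli, while excluding expansion of luminal cells that escaped labeling.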